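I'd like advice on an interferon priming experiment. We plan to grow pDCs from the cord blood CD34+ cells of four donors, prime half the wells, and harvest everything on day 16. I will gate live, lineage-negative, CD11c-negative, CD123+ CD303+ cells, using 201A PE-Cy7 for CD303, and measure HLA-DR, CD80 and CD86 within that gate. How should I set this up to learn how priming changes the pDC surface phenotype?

In these cultures, most of the CD303 staining on CD123-intermediate cells is nonspecific unless you block thoroughly. Even after priming, those cells have little more CLEC4C mRNA, which encodes CD303, than double-negative cells. Your gate would average them together with the CD123-high pDCs, so a change in the mixture could look like a change in pDC phenotype. Their abundant CD64 mRNA suggests that this IgG receptor captures the antibody, but the plan works whichever receptor is responsible.

1. Divide a primed sample and an unprimed sample five ways each: no block, your usual block, human IgG, TruStain FcX, and IgG with TruStain.
2. For the combination, use 2.5 µL of each in 50 µL total. Incubate for 15 minutes at room temperature and add the antibodies without washing. Titrate the IgG, since stocks differ.
3. Examine CD303 separately in CD123-negative, intermediate and high cells. This is the deciding comparison. Expect the combination to remove nearly all the intermediate signal and leave the high cells stained. A fluorescence-minus-one tube cannot substitute, because it lacks the antibody that sticks.
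4. If the intermediate signal survives, try IgG with True-Stain Monocyte Blocker, and measure CLEC4C mRNA in sorted cells before accepting them as positive.
5. If it falls selectively, start with a gate on CD123-high cells that keep their CD303. That definition has yet to be validated and misses a few TLR9-responsive cells and likely precursors, so record the intermediate population's markers separately.

Once you see selective loss, use the block that produced it for every donor in both arms. Classify the cells that lost their staining as CD303-negative, and compare HLA-DR, CD80 and CD86 within the corrected gate.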